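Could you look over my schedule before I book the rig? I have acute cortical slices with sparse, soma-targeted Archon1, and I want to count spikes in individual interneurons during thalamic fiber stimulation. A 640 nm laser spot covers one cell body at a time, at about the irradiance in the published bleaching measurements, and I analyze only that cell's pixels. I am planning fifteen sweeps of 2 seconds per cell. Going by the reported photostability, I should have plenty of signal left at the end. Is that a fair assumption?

Yes, that is a fair assumption. Published photostability becomes misleading when Archon1 is weakly excited by a lamp or LED and you average a whole patch of tissue. Everything that fluoresces then contributes, and the baseline can fall by several percent in a few seconds. You are also working in slices, but you drive one cell with a strong red laser and measure that cell alone, so the published conditions are relevant to yours.

Keep the schedule, which adds up to 30 seconds of light per cell. Focus at low power and shutter the laser between sweeps. For each sweep, correct motion, average the soma pixels and subtract the local background. Estimate the baseline, F0, with a running median much longer than a spike, and calculate (F − F0) / F0. Count the peaks that clearly exceed the prestimulus noise, using the same rule throughout.

Compare spike height against noise in the first and last sweeps, as you would in any imaging session. You have no reason to change indicators or redesign the experiment.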